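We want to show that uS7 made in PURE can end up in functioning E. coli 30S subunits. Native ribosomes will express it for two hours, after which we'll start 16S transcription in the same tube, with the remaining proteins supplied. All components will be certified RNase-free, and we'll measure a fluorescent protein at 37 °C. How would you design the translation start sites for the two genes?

People usually fear RNA degradation in a reaction this long, but your RNase-free components make that a minor concern.

The harder problem is that parent and offspring perform the same task in one vessel. The offspring can be recognised only through work that the parent leaves alone, and a vigorous parent needn't do much of that work to rival a sluggish offspring. Your native ribosomes have to stay active to make uS7. Any reporter they also make could be mistaken for proof that the new protein has been incorporated.

Give uS7 a normal Shine–Dalgarno (SD) sequence. For the reporter, begin with a published orthogonal SD and put its partner in the 16S. The requirement is one-sided: native ribosomes must pass over the reporter, while new subunits are free to translate uS7 as well.

Establish that in your own PURE before relying on it, since published pairs look tight in some hands and give around 10% of normal expression in others. Assay native and engineered subunits separately on both the candidate and a normal reporter, with a no-16S blank. Leak is native output on the candidate divided by native output on the normal reporter. Discrimination is engineered output divided by native output on the candidate.

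For a leaky pair, one remedy is to complement both the standard strong SD and the native anti-SD, which can cut leak to background, about 2%. Keep the distance to the start codon, include purified bS1, and measure both ratios again before choosing. With either pair, compare reactions with and without the uS7 template, because subunits lacking uS7 retain some activity.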